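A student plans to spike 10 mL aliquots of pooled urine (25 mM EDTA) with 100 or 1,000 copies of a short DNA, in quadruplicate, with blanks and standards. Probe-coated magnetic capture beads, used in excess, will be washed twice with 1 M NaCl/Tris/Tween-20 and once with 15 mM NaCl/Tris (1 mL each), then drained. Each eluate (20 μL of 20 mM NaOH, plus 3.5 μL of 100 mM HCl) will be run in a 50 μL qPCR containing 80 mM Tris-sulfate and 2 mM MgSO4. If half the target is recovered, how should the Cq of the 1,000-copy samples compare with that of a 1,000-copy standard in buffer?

The Cq responds to how many amplifiable templates enter the well and how efficiently they are copied. Since the whole eluate goes in, half recovery gives me 500 copies against the standard's 1,000. But that eluate is 47% of the reaction, so I wonder whether inhibition could add a delay that looks like lost target.

EDTA is my first candidate, because 25 mM would overwhelm 2 mM magnesium. If roughly 10 μL stays behind at each step, three 1 mL washes dilute it about a millionfold. Even with 50 μL left each time, it falls to a few micromolar, whereas I would need hundreds of micromolar to matter. Urea and other soluble inhibitors wash out similarly, and the final low-salt wash removes the molar NaCl. Some material could stick to the beads, but after detergent washes, with the beads left behind, I expect little effect.

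Next I check the neutralization. There are 400 nmol of NaOH and 350 nmol of HCl, leaving 50 nmol of base, or 1 mM in the reaction. The 80 mM Tris buffer absorbs that with only a small pH shift, and the 7 mM NaCl formed is well tolerated.

Could something else supply the signal? If no target were recovered, any amplification from contamination, primer products or shed capture probe should also appear in blanks taken through the extraction. It would need to resemble a hundred or more copies to shift this comparison appreciably, which would be obvious there.

I therefore expect the 1,000-copy samples to come up about one cycle later than the 1,000-copy standard. The gap is 1.0 cycle with perfect doubling and about 1.1 at 90% efficiency, and with clean blanks it can reasonably be read as 50% recovery.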